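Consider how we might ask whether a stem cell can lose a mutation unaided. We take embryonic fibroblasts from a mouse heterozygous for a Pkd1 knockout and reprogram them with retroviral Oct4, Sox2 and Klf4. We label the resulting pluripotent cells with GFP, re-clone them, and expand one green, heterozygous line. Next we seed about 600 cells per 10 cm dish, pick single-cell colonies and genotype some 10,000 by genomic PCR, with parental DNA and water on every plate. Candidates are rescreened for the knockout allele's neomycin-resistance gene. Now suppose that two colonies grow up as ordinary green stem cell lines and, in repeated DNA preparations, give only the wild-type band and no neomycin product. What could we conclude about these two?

Let's imagine we announce that these two colonies shed their mutation, and we turn out to be wrong. Where could that have happened? Parental DNA and water tell us that the PCR works, but they can't tell us whose cells we picked. A stray wild-type cell would give exactly this genotype, and at two in 10,000, very little contamination would be needed.

So what would that stray have to be? It would have to grow as a pluripotent line and also be green. Feeders and unlabelled stem cells fail that test. We also re-cloned after labelling and expanded one heterozygous line, which should have removed any wild-type cell present at the start. We would need a separate, GFP-labelled wild-type stem cell line to get in afterwards, and nothing here suggests that one exists. Contamination is therefore unlikely, and matching the retroviral integration sites to the parent would confirm descent.

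Could the PCR simply be missing the knockout allele? One reaction might, but repeated preparations give the wild-type band while two different knockout assays stay negative. That is hard to explain unless the cassette has gone.

What we can't see is how it went. One wild-type copy gives the same band as two, so a deletion or chromosome loss could resemble repair. Mitotic recombination, or loss followed by duplication of the other homologue, would leave two good copies. These are familiar events in mouse stem cells at roughly this frequency, and both are likelier than a stable monosomy.

We can conclude that these two are very probably descendants of our heterozygous line that lost the knockout allele spontaneously, at an observed frequency of about one in 5,000 colonies. They could be sisters from one event, so that isn't a rate per division. They are most likely homozygous wild type, and Pkd1 copy number, a karyotype and any informative flanking markers would establish that and show the route.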